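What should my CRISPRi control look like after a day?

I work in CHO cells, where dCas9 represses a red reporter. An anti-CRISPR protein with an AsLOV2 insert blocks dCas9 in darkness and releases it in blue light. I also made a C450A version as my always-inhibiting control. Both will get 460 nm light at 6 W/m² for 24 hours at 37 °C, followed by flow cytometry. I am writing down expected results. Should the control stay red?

Best answer: It may well lose signal along with your switchable construct. Removing the cysteine blocks the usual photoadduct, but sustained blue light can still drive the domain into a lit-like state. Trust C450A for a quick trip across the lab, and expect switching over a whole day until you have shown otherwise.

First, work out the exposure. Irradiance times time is 6 W/m² × 86,400 s, or roughly 520 kJ/m². Sixteen hours at that intensity is already enough for bacterial transcription factor hybrids. That is a narrow basis for predicting an anti-CRISPR in CHO cells, so treat it as a warning to test.

Second, follow the sign through your circuit. Light inactivates the inhibitor, dCas9 activity rises, and your reporter falls. How far it falls also depends on reporter turnover and the strength of repression.

Third, split the C450A cells among darkness at 37 °C, your light schedule at 37 °C, and darkness at 41 °C if they tolerate it. The warm sample shows whether heat also inactivates the hybrid. In each condition, include the anti-CRISPR without an insert, plus cells with dCas9 but no anti-CRISPR. These mark full inhibition and the fully repressed floor.

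Fourth, put a probe in an illuminated well. A few extra degrees could imitate photoswitching.

Fifth, take fluorescence per cell, which cytometry already provides, and divide the dark 37 °C median by each treated median. If C450A moves toward the floor under light while the insert-free sample remains red, your control is responding.

Finally, try several exposure lengths with the same harvest time, including all 24 hours. Call C450A light-insensitive only for schedules where it stays flat. Adding G528A/N538E may help, though it needs the same validation. Meanwhile, use the insert-free anti-CRISPR as your always-inhibiting control.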